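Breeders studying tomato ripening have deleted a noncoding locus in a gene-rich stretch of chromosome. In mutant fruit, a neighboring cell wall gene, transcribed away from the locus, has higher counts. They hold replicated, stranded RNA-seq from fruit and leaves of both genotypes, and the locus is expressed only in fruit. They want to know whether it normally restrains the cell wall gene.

The usual approach compares gene counts and calls the rise lost repression. Its flaw is that a count includes any RNA covering the gene's exons on that strand, wherever it began.

A polymerase travels from a promoter until it terminates. A deletion removes both DNA strands, with any termination signals they carry. If a promoter survives, its transcript can lengthen. Thus:

Neighbor's signal = RNA from its own promoter + same-strand RNA arriving from elsewhere.

An unannotated antisense RNA can supply the second term even for a divergent neighbor. Transcription arriving on the opposite strand may instead reduce the first. The procedure follows from this.

1. Arriving RNA must cross the intervening DNA. Above all, then, plot uniquely mapped fruit coverage by strand through both flanking genes in both genotypes, making faint signal visible.

2. Only transcripts that retain a start and lose an end are candidates. Map actual wild-type boundaries on both strands, including starts upstream of the annotation.

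3. An extension must reach the gene to add counts. Follow mutant coverage to see whether it first drops to background.

4. It must also be abundant enough. Count by strand in windows shared by both alleles, from promoter to first breakpoint and from second breakpoint to neighbor, and test between genotypes. Calculate abundance = reads ÷ window kilobases ÷ millions of mapped reads, and compare it with the neighbor's gain in those units.

5. It must be continuous. Assemble mutant reads de novo, seek transcripts joining the deletion junction to the neighbor, and confirm by strand-specific RT-PCR. Such RNA may make no protein.

6. It should follow its promoter's activity. If that promoter is silent in leaves, changes there suggest DNA effects, sampling, staging, or linked background.

Finding readthrough leaves an allele effect with normal function unresolved, and reinserting a terminator would test causation. Finding none at adequate depth leaves the RNA, its transcription, and DNA elements to be distinguished. Evidence on this artifact is thin, so its likelihood and size must be judged from the breeders' own coverage.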